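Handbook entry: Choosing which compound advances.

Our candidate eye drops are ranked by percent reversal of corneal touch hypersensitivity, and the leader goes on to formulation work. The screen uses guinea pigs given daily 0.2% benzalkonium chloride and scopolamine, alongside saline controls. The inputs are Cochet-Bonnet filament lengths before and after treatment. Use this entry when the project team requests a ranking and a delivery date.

1. Allow five weeks, with baseline near day 21. Corneas are injured and nearly numb around day 10, then turn hypersensitive despite unchanged dosing. Earlier baselines can make percent reversal meaningless.
2. Confirm sensitivity above saline controls and largely resolved ulcers and edema before randomizing, because evidence for this timing is limited.
3. Maintain both inducers during treatment, days 22–35, so recovery cannot mimic efficacy.
4. Calculate reversal as 100 × (vehicle − treated)/(vehicle − saline), using same-day lengths because sensitivity drifts upward.
5. Withhold credit if corneas deteriorate, since injury also dulls sensation.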